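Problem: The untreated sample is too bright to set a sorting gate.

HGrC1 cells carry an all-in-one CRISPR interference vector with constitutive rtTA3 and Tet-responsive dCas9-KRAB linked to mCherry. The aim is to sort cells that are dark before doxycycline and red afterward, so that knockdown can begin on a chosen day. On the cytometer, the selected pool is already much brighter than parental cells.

Likely cause: HGrC1 was immortalized with a Tet-Off system and still makes tTA. This activator binds the same operators as rtTA3, but does so without doxycycline. Adding the drug probably just exchanges activators, and knockdown may already be under way. Tetracycline-free serum leaves tTA fully active, while sorting the darkest cells risks collecting silenced vectors.

Confirmation: Give parental cells a Tet-responsive reporter that lacks rtTA. A strong signal suppressed by doxycycline indicates resident tTA. Next, measure your pool with and without drug at 0, 24 and 48 hours, keeping detector settings fixed. Compare raw mCherry intensity with parental background, since scaling the first sample to one hides its brightness. A weak drug response is predicted from the mechanism and needs this check. Because mCherry persists, measure the transgene RNA too.

Remedy: If tTA is active, move dCas9-KRAB to a cumate switch or use a tTA-free host. If continuous knockdown is acceptable, treat the vector as constitutive and compare several clones with identically selected controls. Do not label untreated cells as uninduced.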